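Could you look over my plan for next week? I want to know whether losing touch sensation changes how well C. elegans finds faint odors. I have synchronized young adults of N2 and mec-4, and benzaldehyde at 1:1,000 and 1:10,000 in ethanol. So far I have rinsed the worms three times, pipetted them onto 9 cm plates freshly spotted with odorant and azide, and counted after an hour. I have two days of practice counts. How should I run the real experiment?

The change that matters most is to add the benzaldehyde only after both strains have spread out. Washed mec-4 worms stay clumped for about 15 minutes. On your current schedule, N2 follows a fresh gradient while the mutant loses a quarter of the hour, during which the odorant evaporates and diffuses. That should make the mutant look worse than it is. Leaving out worms at the origin, or counting later, cannot give it back that early gradient.

Use this schedule for both strains, at 18–22°C, since warmth can change the results considerably.

1. Put the rinsed worms in the center of an unseeded 9 cm plate with no odorant or azide, and wick off the excess liquid.
2. Wait 15 minutes and check that the clumps are gone. If a pilot shows that mec-4 needs longer, give N2 longer too.
3. Spot 1 µL of diluted benzaldehyde on one side and 1 µL of ethanol opposite.
4. Five minutes later, add 1 µL of 1 M sodium azide to each spot. Azide present from the beginning could catch wanderers before there is anything to smell.
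5. Leave all plates for the same period of more than 2 hours.
6. Count paralyzed worms in one stereomicroscope field centered on each spot, at the same magnification.

Your index is (odor − control) / (odor + control). Including worms that reached neither spot would drag a slow strain toward zero. Report the fraction trapped, because an index from a handful of animals is unreliable. Keep both dilutions, and confirm that ethanol-only plates score near zero.

If the clumps persist, pick about 20 unwashed worms onto an empty plate to shed food, then onto a 6 cm assay plate, as a noisy cross-check.

These timings come from experience with one allele, and the bias is inferred rather than measured, so watch your own strain first.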